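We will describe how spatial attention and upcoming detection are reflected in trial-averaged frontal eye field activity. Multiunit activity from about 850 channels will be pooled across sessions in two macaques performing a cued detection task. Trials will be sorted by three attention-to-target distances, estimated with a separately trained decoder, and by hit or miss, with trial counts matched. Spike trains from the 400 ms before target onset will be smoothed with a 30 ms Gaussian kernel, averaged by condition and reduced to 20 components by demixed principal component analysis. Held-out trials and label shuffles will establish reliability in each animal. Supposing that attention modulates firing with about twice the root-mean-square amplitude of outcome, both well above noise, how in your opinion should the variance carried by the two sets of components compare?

The attention components should carry about four times as much variance as the outcome components. Of the variance assigned to those two sets together, that is roughly 80% for attention and 20% for outcome.

Variance scales with the square of amplitude, so a twofold difference in root-mean-square modulation becomes a fourfold difference in variance. Having three attention levels and only two outcomes adds no further factor, provided both amplitudes are measured over the same channels, time points and balanced conditions. Matching trial counts keeps the two factors from being confounded, and with both signals well above noise, residual noise should pull the ratio only slightly towards one.

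One might wonder whether tying components to task variables leaves out enough activity to distort the comparison. To do so, the reduction would have to discard a much larger share of one signal than of the other, and there is little room for that here. Demixing splits the condition averages into attention, outcome, interaction and condition-independent parts, which together account for all of their variance, and then seeks components that reconstruct each part. A 400 ms window smoothed with a 30 ms kernel contains only about five independent temporal patterns. With two attention contrasts and one outcome contrast, each effect can therefore occupy only a modest number of dimensions, and slow pretarget modulation will concentrate in the first few. Twenty components should capture most of both. Trial-to-trial fluctuations are left out, but the stated aim is to describe averaged activity.

The held-out trials and label shuffles are suitable checks that the components are reliable in each animal. Shared time courses and interactions will take some of the total variance, so the two sets need not sum to 100%, but their ratio should remain close to 4:1.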